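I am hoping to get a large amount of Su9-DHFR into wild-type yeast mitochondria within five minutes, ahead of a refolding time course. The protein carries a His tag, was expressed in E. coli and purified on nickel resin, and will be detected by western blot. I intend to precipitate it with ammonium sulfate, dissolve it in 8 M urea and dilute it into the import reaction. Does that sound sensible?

Yes, go ahead with urea. Denaturation can backfire when a strong presequence like Su9 has been translated in reticulocyte lysate, where it probably picks up targeting factors that the treatment removes. Your protein was purified from bacteria, so it has no such factors to lose, and unfolding DHFR removes a barrier to entry.

Dilute the denatured stock straight into prewarmed mitochondria with 2 mM ATP and 2 mM NADH, keeping the final urea low, and mix immediately. Confirm uptake by proteinase K protection, alongside a sample without membrane potential.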